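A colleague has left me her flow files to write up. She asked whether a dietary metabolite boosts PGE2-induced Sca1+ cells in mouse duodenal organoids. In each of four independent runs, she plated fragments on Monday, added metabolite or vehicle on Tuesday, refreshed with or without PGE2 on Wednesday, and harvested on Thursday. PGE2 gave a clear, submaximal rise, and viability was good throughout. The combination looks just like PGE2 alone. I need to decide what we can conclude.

The natural first move is to compare the four groups and, if the metabolite adds nothing, report a negative. Is there any reason to hold back here?

There would be if the organoids had sat for three days before treatment. By then their initial burst of YAP activity is subsiding, and a compound that merely sustains it can be missed even while PGE2 performs well. But Monday plating and Tuesday dosing make this a Day 1 addition. The metabolite was present during that burst, so the ordinary reading holds.

I will gate live single cells identically across the files. For each run, I will take (combination − PGE2 alone) − (metabolite alone − vehicle), then plot the four values with their mean and 95% confidence interval. All groups were harvested together, so their passaging background is matched.

If the interval sits tightly around zero, I will write that the metabolite did not enhance the PGE2 response at this concentration when added on Day 1. If it is wide, I will say that the estimate is imprecise. The schedule gives me no reason to repeat her work.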